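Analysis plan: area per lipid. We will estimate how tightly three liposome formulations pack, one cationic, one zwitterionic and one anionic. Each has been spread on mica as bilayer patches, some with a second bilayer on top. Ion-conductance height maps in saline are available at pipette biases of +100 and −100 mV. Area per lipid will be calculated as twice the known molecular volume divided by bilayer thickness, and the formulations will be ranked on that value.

Thickness will come from steps between stacked bilayers that vanish in the difference image, indicating equal charge. Where these are absent, we will use atomic force microscopy at about 100 pN. Patch-to-mica heights will not be averaged across biases. Pipette standoff peaks near zero surface charge and drops for either sign, so the mean retains a charge-dependent error that could reorder the formulations. The difference between biases will be reported only as a measure of charge contrast. Stacked steps include a water layer, which we will allow for before calculating areas.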